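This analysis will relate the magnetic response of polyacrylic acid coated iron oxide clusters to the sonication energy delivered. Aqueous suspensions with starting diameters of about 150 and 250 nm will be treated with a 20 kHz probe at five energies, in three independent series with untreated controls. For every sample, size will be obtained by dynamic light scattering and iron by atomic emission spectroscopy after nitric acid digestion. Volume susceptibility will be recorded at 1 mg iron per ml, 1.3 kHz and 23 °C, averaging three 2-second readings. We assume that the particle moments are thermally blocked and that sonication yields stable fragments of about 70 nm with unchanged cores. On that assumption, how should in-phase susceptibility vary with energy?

Blocked moments follow the field only by rotation of the whole particle, so the relevant quantity is the Brownian relaxation frequency, which scales inversely with diameter cubed. In water at 23 °C, it is roughly 30 Hz at 250 nm, 130 Hz at 150 nm and 1.3 kHz at 70 nm. At the measuring frequency, the in-phase response is therefore about 0.05%, 1% and 50% of the respective static rotational susceptibilities. Smaller fragments carry smaller moments, but even for fully aligned cores this costs only about tenfold or 45-fold per unit iron, less than the dynamic gain.

Settling or unequal iron content could also shift the reading. However, a 250 nm cluster sinks at roughly 0.1 µm per second, which is negligible over three 2-second readings. Iron is measured and matched for every sample, leaving errors of perhaps a few percent against an expected severalfold change in the rotational signal.

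In-phase susceptibility should therefore rise with sonication energy, then level off as conversion to stable 70 nm fragments is completed. The 250 nm clusters should start lower and may need more energy, but both suspensions should approach a similar plateau if their cores are alike, at about half the fragments' static susceptibility.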